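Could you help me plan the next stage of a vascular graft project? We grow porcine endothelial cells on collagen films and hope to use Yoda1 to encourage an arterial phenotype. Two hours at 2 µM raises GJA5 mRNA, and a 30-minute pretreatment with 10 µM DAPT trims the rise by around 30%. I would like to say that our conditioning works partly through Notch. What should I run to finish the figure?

First find out whether DAPT is weakening your stimulus. It can reduce endothelial calcium responses to Yoda1 by about as much as your GJA5 effect, which could explain the result without Notch. Evidence for this is sparse and may not transfer to pig cells or pretreatment.

Load cells on spare films with 2 µM fura-2-AM for an hour and wash for 30 minutes, keeping your pretreatment schedule. Record 60 seconds of baseline before adding Yoda1. Integrate the 340/380 ratio above baseline over a fixed period including the plateau, and subtract the corresponding Yoda1-free control. One minus the inhibitor-to-vehicle area ratio gives the calcium loss.

Next, repeat both calcium and GJA5 measurements with the ADAM10 inhibitor GI254023X at 5 µM, which should leave entry intact. Verify blocked Notch1 cleavage at 30 minutes. Add NOTCH1 knockdown for specificity, again checking calcium.

If these spare calcium and lower GJA5 induction, your claim is supported. If only DAPT lowers it, suspect reduced entry. Avoid subtracting percentages, since transcription may respond nonlinearly. Lowering Yoda1 to match DAPT's calcium response and comparing induction is a reasonable, though unvalidated, extra control.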